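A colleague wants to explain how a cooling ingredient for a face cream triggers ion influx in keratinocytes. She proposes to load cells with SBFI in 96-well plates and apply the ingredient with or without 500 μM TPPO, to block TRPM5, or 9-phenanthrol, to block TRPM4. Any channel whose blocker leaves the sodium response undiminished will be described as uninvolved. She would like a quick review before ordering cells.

The change that matters most is to give each blocker to cells that receive no cooling ingredient. In the gastric line HGT-1, 500 μM TPPO produces an SBFI rise comparable to caffeine's, and the two together give around double. Her rule would reject TRPM5 there, although knocking it down abolishes most of the caffeine response. My own hunch is that TPPO affects other ion channels. I would not assume that keratinocytes react the same way, but her layout could not tell her if they did.

I recommend the following steps.

1. Put matched solvent, ingredient, blocker only and blocker plus ingredient on the same plate. Include the proposed dose of each blocker and two weaker ones.

2. Add wells containing blocker but no dye. These matter especially for 9-phenanthrol, which overlaps the SBFI spectrum and is not fully removed by washing.

3. Examine the blocker-only wells first. Accept a dose only if it should still inhibit its channel and leaves both resting signal and background where they were. A downward shift also disqualifies it, since a lower starting point can pass for inhibition.

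4. At an accepted dose, calculate the combination minus blocker and compare it with ingredient minus solvent. A reduced increment supports a role for the channel.

5. If a blocker has no acceptable dose, move to another readout or to siRNA. Silence TRPM4 and TRPM5 in separate cultures, verify each reduction, and compare responses to the ingredient with those of mock-transfected and non-targeting controls. Incomplete silencing can be enough to show an effect.

I would not presume that siRNA is inherently more accurate, so a blocker dose that passes is worth trying first. She should order the cells, run the expanded plate, and delete the rule that an undiminished signal means an uninvolved channel.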